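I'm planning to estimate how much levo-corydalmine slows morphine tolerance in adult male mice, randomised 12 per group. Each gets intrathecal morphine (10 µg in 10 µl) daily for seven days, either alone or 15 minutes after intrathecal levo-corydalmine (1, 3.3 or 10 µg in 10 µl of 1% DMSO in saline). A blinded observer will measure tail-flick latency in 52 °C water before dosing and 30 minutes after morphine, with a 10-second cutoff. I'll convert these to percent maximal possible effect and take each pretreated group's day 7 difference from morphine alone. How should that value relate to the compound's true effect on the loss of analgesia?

Your pretreated mice also receive DMSO, an extra puncture and an extra 10 µl of fluid. Concentrated DMSO can affect nerve conduction and morphine responses, but you are giving only 0.1 µl a day, at 1% before dilution in cerebrospinal fluid. To mimic useful protection, it would have to preserve tens of percentage points of analgesia, which is unlikely at that exposure. The saline has 15 minutes to disperse, and irritation from the extra puncture should be modest and partly accounted for by your daily baselines. These contributions are also shared by all three doses, so they cannot create a dose response.

The compound is still present at testing, so it could also prolong latency directly or enhance that day's morphine. Day 1 may not reveal this, because 10 µg of morphine will probably put most mice at the cutoff. However, dopamine receptor antagonists of this kind generally relieve sensitised pain more readily than they suppress a normal heat reflex, so I would not expect an acute effect to dominate. Giving morphine without pretreatment on day 8 would check whether the protection persists.

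The day 7 difference should therefore be a reasonable estimate of the analgesia the compound preserves, in percentage points of maximal possible effect, with little contribution from the solvent. A positive difference that grows with dose would support slowed tolerance, although it will be a lower bound for any group still reaching 10 seconds. A vehicle preinjection would tidy the comparison, but is unlikely to change your conclusion.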